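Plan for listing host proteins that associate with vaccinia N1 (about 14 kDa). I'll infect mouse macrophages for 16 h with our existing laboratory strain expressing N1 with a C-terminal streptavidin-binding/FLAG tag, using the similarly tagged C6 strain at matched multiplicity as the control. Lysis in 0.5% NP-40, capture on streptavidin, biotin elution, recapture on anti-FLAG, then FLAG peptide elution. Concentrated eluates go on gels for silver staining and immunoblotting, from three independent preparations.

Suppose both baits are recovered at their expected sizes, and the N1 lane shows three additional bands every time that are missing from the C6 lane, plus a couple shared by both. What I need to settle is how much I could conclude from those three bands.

Tandem purification retains proteins that stay with the bait through two different captures and two gentle, competitive elutions, which removes most bead background. The C6 sample shares the tag, resins, detergent and infected-cell setting, so proteins attracted by any of those should appear in both lanes. The shared bands are probably background of that kind.

Could the extra bands simply reflect more material in the N1 lane? That would require the C6 preparation to be much weaker every time. Both baits are recovered and the shared bands show in both lanes, so this is unlikely, and their intensities give me a direct check.

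Three bands recurring in three independent preparations are therefore good evidence of species that co-purify selectively with N1 compared with C6. Silver staining gives only their approximate sizes. In an infected lysate they could be mouse proteins, viral proteins or other forms of N1 itself. The FLAG immunoblot will reveal any that are tagged bait, such as a modified form or a persistent dimer.

I can call the remaining bands reproducible candidate N1 partners, associated directly or through a complex under these lysis conditions. To turn them into a list of host proteins, I'll excise them alongside the matching regions of the C6 lane, using a compatible silver stain, and identify them by mass spectrometry against both mouse and vaccinia sequences.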